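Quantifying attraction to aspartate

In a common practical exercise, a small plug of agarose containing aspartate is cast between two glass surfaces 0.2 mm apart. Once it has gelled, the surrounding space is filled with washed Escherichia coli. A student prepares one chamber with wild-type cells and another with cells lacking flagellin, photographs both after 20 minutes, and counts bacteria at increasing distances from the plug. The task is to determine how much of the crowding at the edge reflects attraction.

Although non-swimmers might seem certain to lie evenly, expect an almost empty zone beside the plug and a plateau beyond it. Filling probably leaves stagnant liquid there, which swimmers penetrate in seconds and non-swimmers only over hours. Dividing by these low counts overstates attraction.

The proper reference swims without responding: wild-type cells beside a buffer plug, or an aspartate-receptor mutant beside aspartate. Measure from the gel boundary, normalize each profile to its plateau, and divide test by reference. Evidence for the gap is limited, so confirm it using non-swimmers and plain agarose.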